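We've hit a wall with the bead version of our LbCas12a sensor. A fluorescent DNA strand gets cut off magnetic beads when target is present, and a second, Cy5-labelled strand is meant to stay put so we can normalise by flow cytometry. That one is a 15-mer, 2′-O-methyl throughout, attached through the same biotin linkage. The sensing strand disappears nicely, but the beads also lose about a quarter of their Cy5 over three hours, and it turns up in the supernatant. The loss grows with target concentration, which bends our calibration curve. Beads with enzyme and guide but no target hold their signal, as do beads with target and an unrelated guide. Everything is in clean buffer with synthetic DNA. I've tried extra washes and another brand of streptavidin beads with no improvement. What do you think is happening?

My best bet is that activated Cas12a is slowly cutting your reference strand. LbCas12a can cut a strand even when it is 2′-O-methyl throughout. Loss requires both target and matching guide, which explains why washes and new beads haven't helped.

Two less likely causes are unmodified DNA in the reference, such as a spacer beside the biotin, or some reference being held by pairing with the sensing strand. Check the synthesis sheet and complementarity, and reorder if either is wrong.

To distinguish cutting from release, incubate about 100 nM free reference with enzyme and guide, with and without target. Run zero, one and three hour samples on a 20% urea gel beside your bead supernatant, and image Cy5. Target-dependent fragments confirm cleavage, while full-length strand in the supernatant points to release.

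I'd replace the reference with biotin-PEG-Cy5, which leaves the enzyme nothing to cut. Titrate it in at low occupancy so it doesn't crowd out the sensing strand. Lightly labelling the beads with an Alexa Fluor 647 NHS ester also works. If you need an oligo, choose locked nucleic acid (LNA) at every position or mirror-image L-DNA, since phosphorothioates and partly LNA strands can also be cut. How well each modification protects varies between setups, so check the replacement for three hours at your highest target concentration.

Meanwhile, gate on single beads and normalise their median sensing fluorescence to the no-target beads. That may rescue your existing calibration data too.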